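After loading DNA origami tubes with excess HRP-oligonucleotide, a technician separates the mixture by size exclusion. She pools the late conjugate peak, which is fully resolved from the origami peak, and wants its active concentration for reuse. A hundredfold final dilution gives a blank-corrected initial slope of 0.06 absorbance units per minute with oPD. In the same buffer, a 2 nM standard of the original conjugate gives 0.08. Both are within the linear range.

Each slope is v = kc, where c is concentration and k is activity per mole. Therefore c(sample) = c(standard) × [v(sample)/v(standard)]/r, with r = k(sample)/k(standard).

For origami-bound HRP, r combines occupancy with any change in turnover. It can be near 0.2 for tubes with oPD, yet well above one for closed cages with ABTS. Laboratories differ, so measure it in your own conditions for origami fractions.

This pool contains free conjugate, just like the standard, so r = 1. Ordinary proportion gives 2 × 0.06/0.08 × 100 = 150 nM.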